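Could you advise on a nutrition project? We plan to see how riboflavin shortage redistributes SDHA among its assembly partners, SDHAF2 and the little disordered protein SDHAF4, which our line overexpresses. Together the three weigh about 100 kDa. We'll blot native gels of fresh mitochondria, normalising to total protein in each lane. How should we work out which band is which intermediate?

Most people would ask whether starved cells will give you less material, but your normalisation handles that.

The harder matter is naming related species from their places on a single scale. Whatever falls in the expected interval tends to be counted as the expected thing. People sequencing antiviral small RNAs meet this when they count every viral read of 21–23 nucleotides, and unwittingly include fragments that probably come from messenger RNA ends.

Your tempting interval is 100 kDa. All three antibodies may react there, yet that can reflect SDHA–SDHAF2 travelling with separate SDHAF4 oligomers, while SDHA bound to SDHAF4 runs near 150 kDa. You could report that shortage builds up the three-part intermediate when SDHAF4 hasn't joined at all. Other groups place these complexes differently, some below 100 kDa, so test this before borrowing any labels.

Build your own reference set, since commercial markers can mislead. Put each purified protein on native and SDS gels at several concentrations. Multiple native bands that become one in SDS point to self-association. Next assemble SDHA with each factor and with both, confirm what each preparation contains, and keep them at 4 °C. Run them next to your samples and examine the whole lane with each antibody. Finally, immunoprecipitate SDHA from fed and deprived cells. Name an intermediate where migration and binding agree, and list other proteins in that band as merely co-migrating.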